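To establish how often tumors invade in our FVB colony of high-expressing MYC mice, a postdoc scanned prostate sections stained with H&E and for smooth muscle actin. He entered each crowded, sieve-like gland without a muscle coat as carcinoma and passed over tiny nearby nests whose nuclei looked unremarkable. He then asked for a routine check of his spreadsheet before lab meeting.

Add keratin 5 or p63 on adjacent sections, and accept carcinoma as unequivocal only when infiltrating glands are entirely negative. Verify that benign glands stain and that a deeper cut also lacks basal cells. The spreadsheet probably overstates cancer, because these sieve-like, or cribriform, lesions often lose their muscle coat before invading, while some basal cells persist. The skipped nests also need another look. Microinvasion sprouts from cribriform glands and is less atypical than prostatic intraepithelial neoplasia, so unremarkable nuclei cannot exclude it. Tally small stromal nests separately as apparent microinvasion.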